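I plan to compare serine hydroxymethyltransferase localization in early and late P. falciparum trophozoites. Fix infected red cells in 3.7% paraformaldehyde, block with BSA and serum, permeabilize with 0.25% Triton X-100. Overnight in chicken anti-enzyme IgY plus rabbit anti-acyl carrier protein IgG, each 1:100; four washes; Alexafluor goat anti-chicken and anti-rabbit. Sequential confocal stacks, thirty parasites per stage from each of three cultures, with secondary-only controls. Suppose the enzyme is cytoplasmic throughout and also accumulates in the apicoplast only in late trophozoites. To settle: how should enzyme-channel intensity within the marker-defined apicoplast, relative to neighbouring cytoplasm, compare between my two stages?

The ratio is taken within each parasite, so differences in overall expression or staining between stages should largely cancel. Chicken and rabbit primaries are readily distinguished by their secondaries, and sequential acquisition limits bleed-through from the marker.

The apicoplast is small, especially early on, and its width is near the confocal resolution limit. Could blur create the difference? The marker-defined region will include some cytoplasmic signal, pulling the ratio towards one. An early organelle lacking enzyme will therefore look like cytoplasm or slightly dimmer, and real enrichment in a late one will be understated. Blur cannot lift an empty organelle above its surroundings, so it affects the size of the contrast without producing false enrichment.

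I will subtract background, keep the cytoplasmic reference clear of the nucleus and food vacuole, and compare stage means across the three cultures.

The apicoplast-to-cytoplasm ratio should be higher in late trophozoites: about one or a little below in early parasites, and above one in late parasites.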